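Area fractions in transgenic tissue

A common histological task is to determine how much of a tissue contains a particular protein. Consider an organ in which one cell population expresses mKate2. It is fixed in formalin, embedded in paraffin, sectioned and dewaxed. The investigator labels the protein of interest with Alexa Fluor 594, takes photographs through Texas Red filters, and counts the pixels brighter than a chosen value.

A quick count would credit the stain with any light coming from mKate2. The reporter's own fluorescence can withstand this processing, unaided by retrieval or antibodies, and the filters accept both emitters. The count therefore covers stain plus bright reporter, less their overlap. If a target occupied a tenth of the field and separate reporter cells another fifth, the answer would be tripled.

Sound practice begins before staining. A dewaxed, rehydrated section bearing only DAPI is viewed in every proposed channel beside reporter-negative tissue, with processing, disease state, exposure and display matched. Extra fluorescence in the expected cell bodies reveals the reporter. This comparison is necessary because the evidence for survival is qualitative and comes from mouse airway.

The target is then labeled on fresh sections in a separate channel, typically with Alexa Fluor 647 excited near 640 nm, since no threshold separates signals of equal brightness. Specificity is verified in reporter-negative tissue, and the final threshold must leave the reporter-only section virtually empty.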